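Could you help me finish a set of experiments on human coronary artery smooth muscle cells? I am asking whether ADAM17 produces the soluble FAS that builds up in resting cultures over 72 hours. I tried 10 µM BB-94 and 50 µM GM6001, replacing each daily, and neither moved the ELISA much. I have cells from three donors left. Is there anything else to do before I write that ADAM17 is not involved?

Yes, hold that sentence until you have depleted the enzyme. In this kind of culture, both compounds can make a substantial ADAM17 contribution look trivial, even on your dosing schedule. Nobody knows why, or how widely this extends.

First, give cells from each donor two different ADAM17 shRNA lentiviruses in separate wells, starting at one infectious unit per cell with magnetic assistance. Carry non-targeting, empty-vector and untransduced controls. Wait two days, select for two in roughly 1.2 µg/ml puromycin, checked by kill curve, and rest them for two more.

Next, repeat your collection, confirming ADAM17 loss by western blot on days zero and three. Divide FAS per cell by the non-targeting value and subtract from one.

Meanwhile, compare adenoviral TIMP-1, TIMP-2 and TIMP-3 with empty vector. ADAM17 dependence predicts that only TIMP-3 will inhibit. Titrate it against caspase-3 activity, since it can trigger apoptosis, especially after knockdown.

A fall with both shRNAs means you should report ADAM17 dependence despite the drugs. Write that it is not a major contributor only if thorough depletion has no effect and your confidence interval rules out a meaningful one. Weak depletion or conflicting shRNAs leave the question open.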